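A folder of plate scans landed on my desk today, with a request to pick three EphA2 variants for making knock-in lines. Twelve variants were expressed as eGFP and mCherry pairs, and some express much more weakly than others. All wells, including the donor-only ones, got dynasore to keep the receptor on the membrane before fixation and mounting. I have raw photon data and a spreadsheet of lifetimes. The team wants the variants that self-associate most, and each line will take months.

If I sort by lifetime, I may just pick the dimmest variants. Dynasore has broad fluorescence of its own, and fixation, detergent, borohydride and rinses need not remove it. Spread through the mountant, it can make eGFP appear to decay about three times faster. Equal dosing doesn't protect me, because weak expressers get a larger fraction of their photons from the drug. Nor will the treated donor wells rescue the ranking, as their fraction differs again.

I don't know that it happened here, since the evidence is narrow and comes from fixed cells. So I'll start with the unmasked images and look between cells in green and red. Next I'll request cell-free, untransfected and donor-only wells, with and without drug, prepared just like these. For each variant, f is the drug-added signal in untransfected cells over that variant's total signal. Spurious efficiency is roughly f(1 − τdrug/τcell), and it has to be far smaller than the gaps between variants.

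I also want acceptor anisotropy on any apparent winner. A short lifetime with raised anisotropy is probably an artefact. If dynasore supplies most of the light, I'll report FRET as unmeasurable and ask for a repeat using dominant-negative dynamin before anyone starts editing.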